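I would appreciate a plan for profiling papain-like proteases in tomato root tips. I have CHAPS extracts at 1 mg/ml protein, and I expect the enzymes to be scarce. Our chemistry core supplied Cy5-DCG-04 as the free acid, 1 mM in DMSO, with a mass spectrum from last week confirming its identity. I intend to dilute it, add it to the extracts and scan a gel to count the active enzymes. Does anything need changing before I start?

Your plan is sound. With scarce proteases in a detergent extract, I would normally ask which form of the probe you have. The standard ethyl ester can label many unrelated proteins under those conditions, and an hour in dilute NaOH converts it to the often cleaner acid. Your core has already supplied the acid and confirmed it. There is no ester to remove, and base would only put the epoxide and dye at risk, so dilute it and proceed.

1. Make a 100 µM working solution by adding 1 µl of stock to 9 µl DMSO. Keep it away from light.
2. Adjust the extracts to 50 mM sodium acetate, pH 5.5, with 2 mM fresh DTT. Set up 50 µl reactions containing equal amounts of protein.
3. Preincubate one reaction from each extract with 10 µM E-64 for 30 minutes, and give its partner the same volume of solvent. Set aside a third without probe to reveal any natural fluorescence from the roots.
4. Add 0.5 µl of working solution to each labelling reaction, giving 1 µM probe. Leave the tubes for an hour at room temperature in the dark.
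5. Stop the reactions by heating in reducing SDS sample buffer. Run the partners in adjacent lanes, scan in the Cy5 channel, and stain afterwards to confirm equal loading.
6. Score a band only if E-64 removes or clearly weakens it. Even the acid can give some background, so this control still matters.

If the competed bands are faint, try several labelling times and pick the one with the best ratio of competed signal to background. Adding more probe may simply brighten the background.

Report your result as the number of inhibitor-sensitive bands. One protease can appear in several processed forms, and different proteases can migrate together, so assigning bands to genes will require mass spectrometry or mutant lines.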